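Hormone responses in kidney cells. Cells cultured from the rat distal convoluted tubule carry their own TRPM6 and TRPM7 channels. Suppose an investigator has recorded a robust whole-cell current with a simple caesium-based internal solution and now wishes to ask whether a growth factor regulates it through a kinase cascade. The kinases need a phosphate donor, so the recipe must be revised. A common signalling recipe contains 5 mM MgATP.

Start with 1–2 mM MgATP, and confirm with a positive control that the cascade works at that level. The 5 mM recipe is likely to cost about 70% of the current. TRPM6 is reported to make overexpressed channels insensitive to MgATP, but in native cells it only about doubles the IC50.

Estimate the plateau from the nucleotide-free amplitude I0 as I = I0 / (1 + ([MgATP]/3.2 mM)^1.8). About 90% should remain at 1 mM and 70% at 2 mM. These constants belong to mouse trophoblast stem cells and are only starting estimates for kidney. Where TRPM6 is scarce, the IC50 approaches 1.5 mM.

To check them, alternate cells between nucleotide-free and candidate solutions at equal free Mg2+, which is a separate inhibitor. Read the plateau at +80 mV after about 400 seconds, verifying outward rectification and suppression by high internal Mg2+. Fit your own curve if the ratio disagrees. Size the hormone experiment from the amplitude and variance in the final solution, because leak and noise obscure more of a smaller current.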